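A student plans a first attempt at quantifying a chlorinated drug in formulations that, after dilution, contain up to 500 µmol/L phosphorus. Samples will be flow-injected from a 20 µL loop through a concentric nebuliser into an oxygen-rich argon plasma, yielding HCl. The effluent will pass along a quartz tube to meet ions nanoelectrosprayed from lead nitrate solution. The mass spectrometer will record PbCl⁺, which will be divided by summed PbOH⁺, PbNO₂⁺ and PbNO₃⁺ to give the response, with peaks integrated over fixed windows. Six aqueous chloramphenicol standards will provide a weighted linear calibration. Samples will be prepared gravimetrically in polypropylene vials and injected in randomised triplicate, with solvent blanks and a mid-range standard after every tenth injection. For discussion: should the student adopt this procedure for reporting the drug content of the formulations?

Calibrating one drug against another is reasonable here in principle. If the plasma converts both completely to HCl, the response follows moles of chlorine, and chloramphenicol serves once its two chlorine atoms are accounted for. Polypropylene is suitable for most aqueous preparations, while the blanks and recurring standard should reveal carryover and drift.

Phosphorus is harder to dismiss. An oxygen-rich plasma should convert it to phosphorus oxyacids, which reach the ionisation region alongside HCl because flow injection separates nothing. These acids should react readily with the lead reagent ions, consuming them and potentially converting PbCl⁺ into lead phosphate species. Dividing by the summed reagent ions can compensate for spray fluctuations and some depletion, but only if numerator and denominator fall proportionally. The three reagent ions need not react at equal rates, and the ratio cannot be assumed to correct for loss of PbCl⁺ itself. I cannot tell whether 500 µmol/L causes substantial bias, but phosphorus-free standards would look excellent either way.

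The lack of separation also creates a selectivity problem. Chloride from saline, a hydrochloride counterion or a chlorinated excipient will contribute to the same signal as the drug. We are not told that these are present, but neither are they excluded. Spike recovery would not reveal this error, since added drug can be recovered perfectly on top of an unwanted chlorine background.

I would not yet adopt the procedure for reporting drug content, and would make two checks first. The student should compare calibration slopes in water and in formulation spiked with standard at the highest phosphorus level, using standard additions if the slopes differ and the response remains linear. The student should also establish the non-drug chlorine contribution from the composition and a matching placebo, including any counterion, and subtract or separate it if appreciable. I am confident that the present controls would miss both errors, although either could prove small. If both checks pass, the procedure can be used as written.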